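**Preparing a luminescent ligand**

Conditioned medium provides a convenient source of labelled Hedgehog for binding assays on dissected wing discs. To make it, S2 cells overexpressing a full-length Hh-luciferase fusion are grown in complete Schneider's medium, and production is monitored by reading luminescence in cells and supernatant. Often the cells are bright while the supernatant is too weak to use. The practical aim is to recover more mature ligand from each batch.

Stronger expression may simply add precursor. Hedgehog consumes cholesterol during self-cleavage, and insect cells, unable to make sterols, may obtain too little from serum. Uncleaved protein stays largely inside them.

Supplement producer cultures with water-dispersible cholesterol at 1× (4 µL of 250× stock per mL) for five days before induction and throughout collection. When cholesterol is limiting, this raises both cleavage and release. Confirm the benefit against an unsupplemented culture by blotting lysates and assaying the medium. A similar gain for untagged ligand is plausible but needs its own check.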